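Some suppressor cells from mouse tumors carry proton currents below 100 picoamperes. At that scale, leak around the electrode shifts the voltage at which the current seems to reverse. Acceptance criteria suited to large, sturdy cells would probably throw out many genuine recordings.

When cell clones are counted by sequencing, requiring a close match to the reference genome can remove nearly all of one clone's reads, possibly because its DNA differs locally. The other clones gain its share. Each standard suits most cases, but concentrates its errors on a particular kind.

**Exercise.**

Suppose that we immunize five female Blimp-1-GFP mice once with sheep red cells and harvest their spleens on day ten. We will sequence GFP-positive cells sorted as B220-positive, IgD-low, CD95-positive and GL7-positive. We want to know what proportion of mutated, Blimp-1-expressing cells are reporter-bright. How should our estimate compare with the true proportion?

**Solution.** A proportion is biased whenever eligibility is linked to the trait being counted, because one category loses more members. GL7 is the acceptance criterion here, and germinal center cells appear to lose it as Blimp-1 goes up. Bright cells drop out like the missing clone, so the estimate will be too low, by an amount that must be measured.

To correct it, plot GL7 against GFP without a GL7 gate. Count the GL7-low bright cells, which are mutated, together with the GL7-positive dim and bright cells. Do not restore every reject, since GL7-negative dim cells are mostly germline and would swell the denominator. Exclude conventional plasma cells too, and sequence a few cells from both retained and rejected fractions to verify the gates.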